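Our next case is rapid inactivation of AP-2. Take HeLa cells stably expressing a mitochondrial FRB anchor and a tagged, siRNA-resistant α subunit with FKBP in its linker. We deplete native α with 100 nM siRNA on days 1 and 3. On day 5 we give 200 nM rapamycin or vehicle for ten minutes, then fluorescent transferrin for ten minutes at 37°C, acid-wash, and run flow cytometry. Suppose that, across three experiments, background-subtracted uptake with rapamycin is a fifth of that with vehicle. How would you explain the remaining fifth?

Let's follow a cell into day 5. Most of its AP-2 now contains FKBP-tagged α, but siRNA will have left some native α. When rapamycin arrives, tagged complexes in the cytosol are rapidly trapped on mitochondria. Those in coated pits follow as the coats turn over, within roughly a minute or two. Ten minutes covers several pit lifetimes, so slow capture is unlikely to explain a fifth of normal uptake. Rapamycin also dissociates very slowly from the complex, so the cell will not recover during the transferrin pulse.

Native AP-2, however, never feels the drug and can keep making some pits. Meanwhile, endosomes continue returning transferrin receptors to a surface that they can barely leave. By the time we add ligand, the cell may have roughly twice its usual surface receptors. That enlarges whatever enters through remaining pits or bulk membrane uptake, and whatever survives the acid wash. A good wash should leave only a minor contribution, but a receptor internalization rate of roughly a tenth of normal could supply much of our signal.

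We should also ask whether every cell responds. A cell that has lost its anchor keeps fully functional tagged AP-2. About one cell in five would have to escape to explain the entire remainder, and we would see those as a separate bright population in the flow histograms we already have.

If the whole population shifts down, we should read this as successful, rapid AP-2 inactivation. The remainder most likely reflects residual native AP-2 plus a little AP-2-independent uptake and unstripped ligand, amplified by surface receptor accumulation. It does not show that a fifth of normal uptake bypasses AP-2. To apportion it, we would blot for native α, acid-wash cells labelled at 4°C, and compare with knockdown cells lacking the rescue construct.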